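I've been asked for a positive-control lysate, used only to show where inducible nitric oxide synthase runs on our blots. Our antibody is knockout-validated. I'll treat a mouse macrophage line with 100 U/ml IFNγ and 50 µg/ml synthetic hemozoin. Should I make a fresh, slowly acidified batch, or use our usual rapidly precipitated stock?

A misleading band would be the first worry, but the knockout validation settles specificity. I am, though, choosing between powders whose preparation can change their strength per microgram. Rapid precipitation favours nanocrystals, which roughly triple IFNγ-induced nitric oxide while parasite-sized crystals double it, probably through surface area. To estimate natural pigment's activity, I'd need verified sizes and the pigment itself, which can be stronger than synthetic material.

But extra potency misleads only if I interpret the amount of response. This lane just marks a position, and the enzyme migrates to the same place however strongly it was induced. I'll use the usual stock, treat for 24 hours, lyse the cells and freeze aliquots.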